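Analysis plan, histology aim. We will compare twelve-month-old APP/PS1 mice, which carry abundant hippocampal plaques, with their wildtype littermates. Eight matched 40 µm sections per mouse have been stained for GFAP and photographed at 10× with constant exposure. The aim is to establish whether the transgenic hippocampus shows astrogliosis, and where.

The customary endpoint, whole-hippocampus GFAP coverage, can fall below wildtype despite focal astrogliosis, because staining lost between plaques can outweigh clusters around them. We will therefore also size-filter the same thresholded mask, keeping objects of at least 1400 µm², a cutoff to be piloted and then fixed. Total and clustered coverage will be positive and retained area, respectively, as percentages of region area. We will report both for dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare. Since findings differ between laboratories, we will assume no direction and check masks against the images.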